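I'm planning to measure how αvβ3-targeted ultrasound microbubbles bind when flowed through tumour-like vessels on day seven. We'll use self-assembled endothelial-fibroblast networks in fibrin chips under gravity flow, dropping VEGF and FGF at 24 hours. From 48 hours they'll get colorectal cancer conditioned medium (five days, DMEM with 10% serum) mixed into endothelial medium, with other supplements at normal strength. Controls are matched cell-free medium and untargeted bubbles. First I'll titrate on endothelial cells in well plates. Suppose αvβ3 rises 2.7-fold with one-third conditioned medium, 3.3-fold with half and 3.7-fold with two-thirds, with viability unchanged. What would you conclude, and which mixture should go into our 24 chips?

Those numbers would show that conditioned medium raises αvβ3 in endothelial monolayers, with diminishing returns. Doubling its share from one-third to two-thirds takes you from 2.7-fold to 3.7-fold, only about 37% more target. If expression were all you needed, the unchanged viability would make two-thirds attractive.

But cells surviving on plastic are a limited stand-in for vessels that must remain open in fibrin on day seven. At 48 hours your networks will still be connecting and forming lumens, having already lost their added VEGF and FGF. They then spend five days in a mixture in which endothelial medium has been partly replaced by DMEM that cancer cells have already fed on for five days. Keeping supplements at normal strength prevents their dilution, but does not restore spent nutrients or remove lactate. The chips also contain fibroblasts, absent from the titration, which may respond to tumour factors and serum by proliferating or contracting the gel. Vessels could narrow or disconnect while their cells remain perfectly viable.

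That is a risk rather than a prediction, but it plausibly grows with the conditioned fraction, and it bears directly on your measurement. Bubbles cannot bind in vessels they cannot enter, and narrowing changes both shear and physical trapping. Untargeted bubbles help account for trapping, and matched cell-free medium accounts for the DMEM and serum, but neither can rescue a network that does not perfuse. Against that, a 2.7-fold increase is already a reasonable contrast for testing targeting, even though its size may differ under flow.

I would use one-third conditioned medium. Before committing all 24 chips, take two with that mixture and two with its matched control through to day seven and perfuse them with bubble-sized beads. If the beads cross both sets of networks freely, run the remaining twenty at one-third without trying anything stronger. If only the conditioned networks perfuse poorly, keep that fraction but delay adding it until the lumens have connected.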